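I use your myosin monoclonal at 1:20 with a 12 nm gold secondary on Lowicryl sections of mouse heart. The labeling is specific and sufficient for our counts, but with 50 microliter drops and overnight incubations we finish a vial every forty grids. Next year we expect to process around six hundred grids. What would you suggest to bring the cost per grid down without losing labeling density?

Shrink the drops to 10 microliters, keeping the 1:20 dilution and overnight incubation. Labeling depends mainly on concentration, so density should hold, and six hundred grids would take about three vials instead of fifteen.

Evaporation is the main risk. Float the grids on Parafilm in a small sealed dish with wet filter paper, at your usual temperature. Wick off the blocking solution first, without drying the sections, because carryover dilutes small drops. If those prove awkward, three or four grids sharing 30 microliters saves about as much.

Before switching, compare gold per square micron on three grids at each volume from one block. Include 1:40 as well, which would halve antibody use again if density holds. Then order the year's supply from a single lot.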